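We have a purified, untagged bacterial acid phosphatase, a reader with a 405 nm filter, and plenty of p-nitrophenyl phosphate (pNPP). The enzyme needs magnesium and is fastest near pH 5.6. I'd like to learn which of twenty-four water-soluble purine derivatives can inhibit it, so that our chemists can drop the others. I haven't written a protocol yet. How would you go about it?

Your question is whether each compound can inhibit at all, and a "no" will end work on it. It is tempting to answer such questions wherever the assay runs best. But the setting that favours a catalyst needn't favour its inhibitors, so a negative there may hold only there.

For your enzyme, the tempting setting is pH 5.6. A compound can stimulate an acid phosphatase at that pH and still inhibit it at pH 8. We don't know the mechanism, and there is too little evidence to predict the behaviour from structure. An acid-only protocol could have your chemists abandon a good series.

Build both pH values in from the start. Make 50 mM sodium acetate at pH 5.6 and Tris at pH 8, each with 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. Begin with 15 nM enzyme and 1 mM pNPP, and establish a linear time course in each. Expect the alkaline reaction to need longer or more enzyme.

Test all twenty-four in both buffers at 100 µM, adding 1 mM for likely weak binders. Stop timed 60 µL samples in 100 µL of 3 M NaOH, read them, subtract enzyme-free blanks, and divide by the matching vehicle rate. Give the chemists every compound that reproducibly inhibits in either buffer, with the pH written beside it.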